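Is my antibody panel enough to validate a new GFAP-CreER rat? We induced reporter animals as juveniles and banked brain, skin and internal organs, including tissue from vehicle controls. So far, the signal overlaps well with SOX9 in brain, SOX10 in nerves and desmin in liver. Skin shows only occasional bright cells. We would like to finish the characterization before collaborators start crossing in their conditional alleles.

Add CD31 before you sign off. Your antibodies confirm the lineages you expected, but leave you unable to tell a labeled endothelial cell from a Schwann cell lying against a vessel.

The reason to care comes from mice, where a GFAP-CreER transgene can be active in a small minority of skin endothelial cells. Removing Pten and Trp53 produces no skin vascular lesions to betray this, yet removing Ptpn12 as well makes angiosarcoma almost universal. That is known for one mouse line and may not apply to your rat, so measure it directly.

Stain all the banked tissues, even apparently blank ones, beginning with skin from the head, feet and perianal area. Select CD31-positive vessels before looking at the reporter. Check candidates in confocal stacks with nuclear ERG, and use PROX1 to recognize lymphatics. For each site, divide double-positive cells by all endothelial cells examined and compare with vehicle controls.

Zero among N cells means a 95% upper limit near 3/N, so aim for 3,000 across several sections and rats to exclude 0.1%. Warn collaborators about any confirmed labeling, although it cannot predict which crosses will develop tumors.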